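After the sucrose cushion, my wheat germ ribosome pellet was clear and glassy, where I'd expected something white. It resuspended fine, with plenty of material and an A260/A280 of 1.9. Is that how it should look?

Yes, that's just how it should look. Clean ribosome pellets are clear and glassy, while white, opaque material from wheat germ is usually starch or other debris. Easy resuspension and an A260/A280 of 1.9 also fit a good preparation.

Give it five to ten minutes at top speed in a cold microfuge to remove aggregates, then carry on, or snap freeze small aliquots for storage at −80 °C. For working out dilutions, an A260 of 1 is roughly 20 nM 80S.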